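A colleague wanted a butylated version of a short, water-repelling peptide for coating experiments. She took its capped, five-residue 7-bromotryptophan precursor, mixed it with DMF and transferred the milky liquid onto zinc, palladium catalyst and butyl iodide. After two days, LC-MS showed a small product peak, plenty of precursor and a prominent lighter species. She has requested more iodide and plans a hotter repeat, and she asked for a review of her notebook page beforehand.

Traces like this commonly arise when a hydrophobic peptide never properly dissolves. The Negishi coupling stalls, while some of the peptide exchanges bromine for hydrogen. She can confirm that the lighter species is this by-product by checking that it is 78 Da below the bromine-79 precursor. Given the milky starting liquid, a hotter run with more iodide is unlikely to help much.

The change that matters is the solvent. She should try three volumes of DMF to two of DMSO, both anhydrous, and see whether the peptide dissolves at the intended concentration. DMSO is compatible with this chemistry, but she should resist using it neat, because mixtures with DMF in the majority tend to give more product and less bromine loss. Three volumes to one can work even with a little solid left. Support for these proportions comes from just one 6-bromo peptide, and the 7-bromo isomer is less reactive, so small trials of both are worthwhile.

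For the repeat, she should treat zinc dust with 2% aqueous HCl for roughly four minutes and wash it promptly with water, ethanol, acetone and dry ether. It needs an hour under vacuum at 100 °C, storage under argon and another 30 minutes of drying before use. Meanwhile, she should bubble argon through the peptide solution for half an hour.

Into an argon-filled vial go zinc (4.4 equivalents) and Pd(amphos)2Cl2 (10 mol%), followed by solvent, butyl iodide (four equivalents) and the peptide, in that order. After a five-minute purge, she should seal it and stir vigorously at 40 °C for one to two days. Cooling, centrifugation and reversed-phase HPLC then give material for an NMR purity check.

She should judge the crude mixture from three separate areas at 220 nm: product, precursor and debrominated peptide. A good coupling reaches 80–90% product with less than a tenth debrominated, although her isomer may give less. A large shortfall calls for another look at dissolution and moisture.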